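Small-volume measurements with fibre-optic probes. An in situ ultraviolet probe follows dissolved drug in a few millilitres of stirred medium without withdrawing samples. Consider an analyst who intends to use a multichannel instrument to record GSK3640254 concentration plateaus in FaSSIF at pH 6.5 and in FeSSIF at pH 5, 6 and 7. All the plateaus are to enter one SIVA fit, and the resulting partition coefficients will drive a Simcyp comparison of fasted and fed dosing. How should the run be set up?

None of the vessels contains oleic acid or cholesterol, and for this drug that omission matters however precise the probe is. Oleic acid reduces its fasted solubility to roughly half. In fed medium, the two lipids together lower solubility severalfold near pH 5 and raise it severalfold at pH 6–7. Coefficients obtained without them predict too much fasted exposure and therefore too little gain from food. Simulated fed exposure is similar either way, so agreement with fed clinical data cannot vouch for them.

Begin by changing the media. Fill the fasted vessels with 3 mM bile salt, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol, buffered to pH 6.5. The fed vessels take the same components at 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL, buffered to about pH 5. Either taurocholate or a bile salt mixture is suitable.

Next, add excess solid, stir at 37 °C and take the concentration at 24 hours as the solubility. As with any ultraviolet measurement in a cloudy liquid, the reading must be valid in that medium, because lipid droplets and suspended solid scatter light.

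Then abandon the single pooled fit. Combining recipes and pH values yields one predicted fed solubility for conditions whose true values lie far apart. Give SIVA only the supplemented fasted and fed pair, and estimate one neutral and one ionized coefficient to serve both states. If spare channels carry standard media, fit that pair separately. Afterwards, compare the calculated fasted solubility with the observed value, since a high fed solubility near pH 5 may drag the fitted fasted value upward.

The resulting model remains unable to describe how fed solubility depends on pH, but it comes closer on fasted exposure. For GSK3640254, enter the supplemented-media coefficients in both arms of the simulation.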